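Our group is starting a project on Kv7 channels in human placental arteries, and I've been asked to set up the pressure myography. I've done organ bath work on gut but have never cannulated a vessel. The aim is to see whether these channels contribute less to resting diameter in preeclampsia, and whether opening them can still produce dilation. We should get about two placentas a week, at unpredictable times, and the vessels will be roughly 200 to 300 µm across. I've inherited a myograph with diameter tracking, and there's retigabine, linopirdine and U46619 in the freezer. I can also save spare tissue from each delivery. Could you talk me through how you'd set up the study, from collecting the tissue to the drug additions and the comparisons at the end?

I'd use chorionic plate arteries, spending the first month practicing cannulation on normal placentas.

1. Arrange ethics approval, advance consent and a delivery rota. Collect into cold physiological saline within 30 minutes, recording gestation, labor and medication, especially magnesium and nifedipine.

2. Dissect unbranched 2 to 3 mm segments, tracing from the cord (arteries cross over veins). Tie one end onto a roughly 150 µm cannula, flush gently, then tie the other. Reject leaking vessels.

3. Equilibrate for an hour at 37 °C and about 40 mmHg in bicarbonate saline with 5% oxygen and 5% CO2. Check viability with 60 mM KCl, then wash.

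4. Measure resting constriction to 10 µM linopirdine over 20 minutes.

5. In another segment, constrict by 30 to 40% with U46619, titrating from 1 nM, then add retigabine cumulatively from 0.1 to 30 µM. Include vehicle and linopirdine-pretreated controls. Retigabine spares Kv7.1, whereas linopirdine blocks it. Dilation that survives linopirdine isn't necessarily off-target: like its relative XE991, it may only partly block Kv7.5-containing channels at 10 µM, leaving current for retigabine to enhance. This may not hold in your vessels, so check for Kv7.5 and test whether more blocker weakens the dilation.

6. Finish in calcium-free saline with 2 mM EGTA for passive diameter.

Compare linopirdine constriction, normalized to passive diameter, and retigabine's percentage reversal of preconstriction between groups. Count each placenta as one replicate, provisionally 10 to 12 per group, matching gestation where possible. Preeclampsia recruitment will set your pace, so test whether overnight refrigeration preserves responses. Freeze and fix spare arteries for KCNQ qPCR and staining.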